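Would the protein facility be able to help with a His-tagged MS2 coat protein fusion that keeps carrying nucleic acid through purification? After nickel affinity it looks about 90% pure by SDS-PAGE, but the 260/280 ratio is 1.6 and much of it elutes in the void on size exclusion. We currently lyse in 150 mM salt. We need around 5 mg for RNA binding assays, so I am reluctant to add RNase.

Yes, this should be fixable without RNase. Your protein is most likely carrying bacterial RNA, which holds it in large complexes.

We would lyse in 1 M NaCl, wash the nickel column with 20 volumes of 1 to 2 M NaCl, then dilute to about 100 mM and run a heparin column with a gradient to 1.5 M. Finish with size exclusion, aiming for a 260/280 below 0.7. If RNA persists, precipitate it from the high-salt lysate with 0.1% polyethyleneimine.

Also check your construct, since wild-type coat protein can form capsids that trap RNA. If the void peak survives high salt, switch to the assembly-defective V75E/A81G variant.

Send us the construct map and chromatogram so we can plan a one-litre pilot before scaling to 5 mg.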